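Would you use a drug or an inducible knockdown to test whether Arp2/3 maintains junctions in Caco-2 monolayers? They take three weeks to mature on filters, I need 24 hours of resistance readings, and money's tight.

I'd use CK-666. It's cheap, and it lets you inhibit Arp2/3 acutely in a monolayer that matured normally, which is what a maintenance question needs. An inducible knockdown takes a couple of months to establish, can silence during differentiation, and depletes the complex over days.

Grow three or four filters per condition, plus a cell-free blank, and start once resistance has plateaued. Compare 50, 100 and 200 µM with DMSO, keeping solvent equal throughout and dosing both chambers. Use 0.1% serum if your controls tolerate it, since branched actin can survive CK-666 in even 2%, though Caco-2 may differ. Serum may reduce the free drug or stimulate Arp2/3. Switch both drug and DMSO filters the day before because a medium change itself shifts resistance, and keep a few in full serum to see what starvation alone does. Pilot the doses on one plate, then repeat your chosen dose on three independent seedings, started a week apart to save waiting.

Read at baseline and at 1, 2, 4, 8 and 24 hours. Subtract the blank, multiply by filter area, and normalise each filter to its own baseline. Keep the plate on a warm block and the electrode position consistent, as cooling alone changes the readings. A spare filter treated with about 5 mM EGTA confirms that you can detect opening.

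At 24 hours, wash the drug out of some filters and follow recovery, which argues against toxicity. Fix the others for ZO-1, F-actin and nuclei, since a few holes from lost cells can mimic a junction defect. If you can afford one extra reagent, get the inactive analogue CK-689. If resistance doesn't move, check that the same drug medium removes lamellipodia from sparse cells, and try a calcium switch, since junction reassembly may be more sensitive than maintenance. Losing lamellipodia doesn't prove inhibition at junctions, so a negative result remains inconclusive, especially if you had to keep the serum.

The knockdown becomes worthwhile if you need several days of inhibition or genetic confirmation for a paper. In that case, use two doxycycline-inducible shRNAs against ARPC2 or ACTR3 in pooled lines, induce around day 16, include a doxycycline-treated non-targeting control, and blot cells from the filters.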